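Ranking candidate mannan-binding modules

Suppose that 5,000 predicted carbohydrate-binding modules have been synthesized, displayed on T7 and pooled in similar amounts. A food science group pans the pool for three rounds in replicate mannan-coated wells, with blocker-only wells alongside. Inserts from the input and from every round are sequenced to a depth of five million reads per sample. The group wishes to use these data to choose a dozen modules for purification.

The existing rounds are suitable for this purpose. Slow enrichment on glycans becomes an obstacle when a very rare clone has to grow common enough to turn up in a small sample of plaques. Under those conditions, gains of around tenfold per round can demand six to eight rounds. In this experiment, five million reads cover each module about a thousand times in the input alone. A change in frequency can be measured long before any module dominates, and prolonged panning could remove weaker binders that are worth ranking.

Proceed with an ordinary count analysis. Divide each module's reads by the sample total, then calculate the log ratio of its frequency in each round to its frequency in the input. Set aside modules with very few input reads. Favor those that rise consistently across replicates on mannan and do not rise in the blocker-only wells, since that comparison helps exclude sticky or fast-growing phages.

Purify the twelve strongest candidates and examine them on a glycan array, because enrichment alone does not demonstrate binding.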